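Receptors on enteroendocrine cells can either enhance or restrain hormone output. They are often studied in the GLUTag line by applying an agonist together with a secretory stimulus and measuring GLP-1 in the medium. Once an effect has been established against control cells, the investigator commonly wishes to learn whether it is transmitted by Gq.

The conventional design combines forskolin/IBMX stimulation with the Gq inhibitor YM-254890. Its weakness is that the inhibitor reduces this stimulated secretion independently of the receptor under study. Enhancement may then appear blocked, and relief of inhibition may go unseen. Dilution offers no escape, as the interference remains at 100 nM.

The preferred starting stimulus is 300 nM phorbol 12-myristate 13-acetate (PMA), whose secretory response is not detectably reduced. Cells are pretreated for 15–30 minutes with vehicle or the lowest inhibitor dose giving near-maximal block of agonist-evoked calcium. Basal, PMA-only, and PMA-plus-agonist secretion are then measured in receptor-expressing and control cells. Once the PMA-only response is shown to be preserved, each pretreatment group is evaluated separately:

Effect (%) = 100 × (secretion with PMA and agonist / secretion with PMA − 1).

Consistent attenuation implicates Gq. Where PMA masks the receptor's action, 50 mM KCl is a less thoroughly characterized substitute. These recommendations rest on a single line and inhibitor, so other systems require each stimulus to be checked with and without the blocker.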